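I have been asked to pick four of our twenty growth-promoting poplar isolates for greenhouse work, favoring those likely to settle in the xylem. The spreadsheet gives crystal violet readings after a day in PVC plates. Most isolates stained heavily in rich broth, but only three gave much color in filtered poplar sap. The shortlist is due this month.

I cannot rank these yet. Bare PVC lacks the vessel wall's cellulose, so good colonizers may look negative in sap. I will cover glass with carboxymethyl cellulose–dopamine conjugate (20 mg/mL, plus 20 µL of 1 M NaOH per mL), leave it overnight at 37°C, and rinse three times. Then I will compare stained coverage in sap on coated and bare glass, subtracting matched cell-free blanks and checking growth. Coverage could rise severalfold and reorder the list. Evidence is thin, and coated PVC is untested, so every isolate gets both glass surfaces.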